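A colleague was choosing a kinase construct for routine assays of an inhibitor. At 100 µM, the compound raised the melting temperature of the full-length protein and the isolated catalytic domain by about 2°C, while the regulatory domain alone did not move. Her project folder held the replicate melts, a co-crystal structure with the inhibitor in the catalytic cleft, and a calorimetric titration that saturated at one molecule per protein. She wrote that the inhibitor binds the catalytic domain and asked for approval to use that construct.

Review: The assignment is sound, and she should go ahead with the catalytic construct.

A shift this small can mislead when its disappearance on truncation is the only evidence for a site. Weak contact with a hydrophobic surface can produce that pattern, even when the additive is just a detergent. In that situation, one runs CHAPS at the compound's concentration on each construct and demands separate evidence that binding saturates. Experience with detergents varies among labs, and they can push melting temperatures either way, so anyone relying on that comparison must measure it on their own protein.

Here, the site was established independently. The structure places this inhibitor in the catalytic cleft, and the titration shows saturable, one-to-one binding. The melts simply agree with both. Their modest size is no objection, because specific ligands can give small shifts, and a similar shift from CHAPS would not overturn the assignment.

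She should report each shift as the melting temperature with inhibitor minus that with matched vehicle, give the replicate uncertainty, and cite the structure and titration for the location. No extra experiment is needed.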